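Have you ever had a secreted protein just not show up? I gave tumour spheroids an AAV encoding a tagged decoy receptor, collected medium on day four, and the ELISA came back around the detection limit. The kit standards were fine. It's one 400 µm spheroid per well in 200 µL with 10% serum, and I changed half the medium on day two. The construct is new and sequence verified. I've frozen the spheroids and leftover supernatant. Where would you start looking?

My best bet is too little protein in too much medium. AAV mostly reaches a spheroid's outer layers, expression is still rising on day four, and your feed removed half the early output.

First, transfect the vector plasmid into HEK293T cells and assay medium and lysate at 48 to 72 hours. Alongside, test pooled spheroid lysate and spike kit standard into your leftover supernatant. The results separate three causes:

- If only the HEK samples are positive, suspect low output. Pool five to ten spheroids in 100 µL and collect for 48 hours around day seven. Try 10^4 to 10^6 vector genomes per cell, with a matched GFP vector to check delivery.
- If spike recovery is poor, or an anti-tag blot detects HEK protein that the ELISA misses, suspect the assay. Use dilution or low-serum medium for interference, and different antibodies if the decoy lacks the kit's epitopes.
- If protein appears in lysate but not medium, suspect retention. Check the signal peptide and any remaining membrane anchor, then try another leader or tag position.

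If even the HEK lysate is blank by blot, revisit the expression cassette. If only the spheroids stay negative, transduce dissociated cells before aggregation or change capsid. AAV6 is a good candidate, but the best capsid varies by line, so compare GFP vectors before repackaging. Save some supernatant for a tag pull-down, which concentrates the decoy and removes most serum protein.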